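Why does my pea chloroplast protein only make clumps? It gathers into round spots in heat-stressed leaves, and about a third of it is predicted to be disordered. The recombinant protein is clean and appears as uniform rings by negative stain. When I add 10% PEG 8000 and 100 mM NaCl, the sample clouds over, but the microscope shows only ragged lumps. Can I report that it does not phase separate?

Crowding can clump intact rings even when their subunits can form droplets, because assembly ties up flexible regions. Your negative may therefore be false.

Take the rings apart first. Use light scattering and circular dichroism to find the lowest urea concentration that dissociates them while leaving the core folded, perhaps around 3 M. Premix the protein with urea, then add PEG and salt, keeping that urea concentration in the final sample. Image again. If possible, also test an assembly-defective mutant without urea, where droplets would point to disassembly rather than denaturation.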